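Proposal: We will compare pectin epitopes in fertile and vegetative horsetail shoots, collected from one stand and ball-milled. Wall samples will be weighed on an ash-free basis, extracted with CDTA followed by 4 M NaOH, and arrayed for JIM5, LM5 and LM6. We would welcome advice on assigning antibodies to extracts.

Review: Silica inflating the sample weights is the obvious concern with horsetail, but your ash-free basis handles it. The open decision is where to look for a polymer in a lineage far from those behind the standard protocol. Extractability can differ between lineages, so an inherited choice of fraction may sample only a minor pool.

Choosing CDTA here would probably understate galactan and arabinan, and might misrank your shoots. The horsetail evidence is tentative, but both signals peak in NaOH, and JIM5 there reaches about a fifth of its CDTA signal in some tissues.

Keep all three antibodies on the alkali extract. Spikemosses show how badly the convention can fail: even their homogalacturonan is released mainly by 4 M NaOH, and JIM5 still recognises it despite the expected loss of esters. Pilot both extracts from both shoot types, adding LM19 for unesterified homogalacturonan. Compare unsaturated spots representing equal starting wall mass, and abandon a combination only if its contribution is consistently negligible.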